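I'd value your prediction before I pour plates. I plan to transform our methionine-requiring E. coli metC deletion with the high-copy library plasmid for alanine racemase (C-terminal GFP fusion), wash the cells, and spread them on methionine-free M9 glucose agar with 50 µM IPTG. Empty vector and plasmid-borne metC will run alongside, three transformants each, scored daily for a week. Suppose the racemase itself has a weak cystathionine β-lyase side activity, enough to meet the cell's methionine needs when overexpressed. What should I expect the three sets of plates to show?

Without MetC, the cells can't cleave enough cystathionine to homocysteine, so growth on M9 depends on the plasmid supplying that step. A high-copy plasmid with 50 µM IPTG should make plenty of racemase, and you're supposing that its side activity is sufficient when overexpressed.

My one thought is whether the GFP could get in the way, since the racemase must fold and dimerize. It would have to remove much of the activity, though, and soluble enzymes commonly tolerate a C-terminal fusion, so I see no particular reason to expect that. Washing removes most carried-over methionine, and internal stores won't support visible colonies.

So I'd expect all three metC transformants to give healthy colonies first, in roughly one to two days at 37 °C. Empty vector should give no real colonies through the week, at most a faint haze or a rare suppressor. All three racemase transformants should give many colonies, probably smaller and later than metC, appearing after roughly two to several days and clearly outgrowing empty vector.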